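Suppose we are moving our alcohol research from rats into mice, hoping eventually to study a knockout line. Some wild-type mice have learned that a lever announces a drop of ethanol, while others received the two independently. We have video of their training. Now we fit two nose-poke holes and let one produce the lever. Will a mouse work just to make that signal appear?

Give that question about four daily tests, all without ethanol. In rats, the opening test can miss reinforcement by an alcohol cue. Preference may turn up in the middle sessions or wait until the fourth, and it may belong only to sign-trackers, the animals that engage the lever. Stopping after one day could make us abandon a useful mouse assay.

So score your videos first. Then, for every session, subtract inactive from active pokes and ask how much the paired mice exceed the unpaired mice. Put group, hole and session into one analysis. Choose comparisons in advance, include sign-trackers versus other paired mice, and correct for multiple testing.

You might suspect that the animals are merely investigating new holes at first. That is unproven, and they might instead be learning the response gradually. Nor does brief habituation assure an immediate preference.

Remember that this delay comes from one laboratory's rats. Elsewhere, food cues commonly work within one session, with no habituation reported. Follow both holes across days to discover what your mice do.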